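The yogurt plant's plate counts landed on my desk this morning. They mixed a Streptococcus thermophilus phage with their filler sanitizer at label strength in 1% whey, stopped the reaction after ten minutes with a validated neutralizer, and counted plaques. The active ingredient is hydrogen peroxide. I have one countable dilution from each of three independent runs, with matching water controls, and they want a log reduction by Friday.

Most people would start by comparing the treated titer with the water control. Is there any reason not to? I would hesitate with polymeric biguanide (PHMB), which can gather intact phages into clumps that make one plaque each, exaggerating kill despite a validated neutralizer. I would then need several contact times and dilutions to look for erratic rises and falls. But this product is peroxide, which gives consistent inactivation curves, so these counts will do. I will calculate log₁₀(control titer ÷ treated titer) for each run and send the mean and spread.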